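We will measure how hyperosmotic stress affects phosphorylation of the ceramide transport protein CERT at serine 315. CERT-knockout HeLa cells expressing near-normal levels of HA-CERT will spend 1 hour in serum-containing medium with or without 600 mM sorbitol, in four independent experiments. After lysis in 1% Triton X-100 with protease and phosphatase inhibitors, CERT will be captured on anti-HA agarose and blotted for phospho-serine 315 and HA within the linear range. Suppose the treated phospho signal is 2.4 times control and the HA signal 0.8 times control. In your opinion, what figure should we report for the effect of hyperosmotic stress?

Let's start with what this method assumes. Detergent lysis, immunoprecipitation and a phospho-to-total ratio were built for soluble proteins that extract representatively and are captured regardless of their phosphorylation. Does CERT qualify? It is largely cytosolic and associates peripherally with the Golgi and endoplasmic reticulum, so 1% Triton should release it well. The HA tag gives us a handle independent of serine 315, the knockout removes untagged CERT, and both signals are in the linear range.

Could shrunken, stressed cells leave some CERT in the pellet? We recover 80% as much HA signal, which could easily reflect ordinary differences in cell recovery or capture. Suppose, though, that the entire missing fifth were insoluble and completely unphosphorylated. The true increase would then be 2.4-fold, still a clear rise. That extreme requires highly selective loss, and we have no evidence for it, so normalising to the CERT actually captured is the sensible choice.

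Next, we should ask whether sorbitol could act through its own chemistry or metabolism. It is a non-reducing polyol that crosses the plasma membrane poorly, which is why it serves as a standard osmolyte. Adding 600 mM roughly triples the medium's osmolarity and shrinks cells within minutes. For metabolism to explain our result, the little sorbitol entering in one hour would have to rival that large physical stimulus, which is unlikely. An osmotically matched salt or sucrose treatment would broaden the claim, but we don't need it to calculate this effect.

So we divide 2.4 by 0.8 and report a 3.0-fold increase in serine 315 phosphorylation per unit of CERT after one hour of hyperosmotic stress with 600 mM sorbitol. We calculate that normalised ratio within each of the four experiments and give the geometric mean with its confidence interval. It describes a relative change and does not tell us what fraction of CERT is phosphorylated.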